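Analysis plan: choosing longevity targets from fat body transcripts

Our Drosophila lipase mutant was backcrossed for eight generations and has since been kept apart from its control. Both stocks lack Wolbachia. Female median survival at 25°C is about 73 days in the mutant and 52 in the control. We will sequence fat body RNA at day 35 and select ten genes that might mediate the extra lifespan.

Sequencing will wait until we know the control is healthy. Nora virus is common, often symptomless, and can persist in one stock despite backcrossing. An infected control can make an ordinary mutant look roughly 30–60% longer-lived, so our targets could simply be infection-response genes. A 52-day median is no reassurance when healthy flies can reach 70–90 days.

1. We will test flies at least three weeks old from both stocks by RT-qPCR, including a positive control and a host reference gene.
2. If either is positive, embryos of both will receive 3% bleach for three minutes and two one-minute distilled water rinses.
3. Bacteria will return from fresh food, never from untested flies' feces.
4. Allowing at least two generations, we will retest and then run three independent cohorts. Because reinfection happens, we will handle these separately and test aged flies from each.

We will sequence only if ANOVA on cohort medians still supports a gap. The expected viral cost rests on limited evidence, and recovery would implicate a removable agent without identifying it.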